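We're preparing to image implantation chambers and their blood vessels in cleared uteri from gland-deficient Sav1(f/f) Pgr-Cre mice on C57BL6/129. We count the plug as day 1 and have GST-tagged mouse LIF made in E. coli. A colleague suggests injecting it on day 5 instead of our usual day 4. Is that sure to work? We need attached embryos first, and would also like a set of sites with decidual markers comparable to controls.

Yes, day 5 LIF restores attachment in these mice. It does not give normal decidualization, so your second set needs a different schedule.

On day 4 this uterus responds weakly to progesterone and is not yet receptive. It approaches receptivity about a day later, as IHH and Ltf normalize. Day 4 LIF fails to restore on-time implantation even with estradiol or with extra progesterone on days 1–4.

For the first set, proceed as follows.

1. Inject 50 µg of your LIF intraperitoneally at 09:00 on day 5.
2. Give other mutants vehicle, because some implant unaided.
3. On day 6, inject 100 µL of 1% Chicago Blue in saline intravenously and count attachment sites.
4. For decidual imaging, collect further mutants on day 7 and controls on day 6, which matches time since attachment.
5. Examine Bmp2, Wnt4 and the vessels. Even with normal site numbers, expect reduced markers and vessels entering the normally avascular primary decidual zone.

For the second set, use induced diapause, which brings site numbers and decidual markers to the level of identically treated controls. It hasn't been tested head to head with day 5 LIF, so give each set its own controls. Dissolve the steroids in sesame oil and treat both genotypes alike.

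1. Remove both ovaries on the morning of day 4.
2. Give 2 mg progesterone subcutaneously every day from day 5 through the day before collection.
3. On day 9, give 25 ng estradiol-17β subcutaneously and 50 µg LIF intraperitoneally.
4. Score attachment on day 10, and collect for decidualization on days 11 and 13.

The glands remain deficient under either schedule, which suits your imaging question. Book the day 5 cohort for newly attached embryos and the diapause cohort for chambers with recovered decidual markers.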